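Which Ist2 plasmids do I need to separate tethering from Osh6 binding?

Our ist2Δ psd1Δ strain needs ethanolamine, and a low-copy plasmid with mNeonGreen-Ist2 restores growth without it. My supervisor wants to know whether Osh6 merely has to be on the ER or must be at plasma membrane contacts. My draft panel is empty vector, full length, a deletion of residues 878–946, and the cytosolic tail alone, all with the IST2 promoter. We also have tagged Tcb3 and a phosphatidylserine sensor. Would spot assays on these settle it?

No, because both shortened proteins could fail for a reason unrelated to your question. Without 878–946, tagged Ist2 mislocalizes and appears to clump, while the tail alone tends to be very faint and sometimes punctate. The disordered linker seems to need an attachment at each end, and a native promoter doesn't protect you. An empty spot might only tell you that functional protein is missing.

Here is how I'd rebuild the panel.

1. For the location question, attach just residues 704–761 to the cytosolic side of a reliable ER resident. This covers the whole Osh6 site without the long dangling tail. It hasn't been validated, so make several versions and carry your deletion along for comparison.

2. Leave room between the ER and the site. Try 23 and 40 extra residues, lengths that suit shortened Ist2 linkers, although a new host may need something different.

3. Add the deletion with a prenylation anchor. That rescues localization and asks whether the native end is specifically required. It tethers again, so don't count it as a general ER construct.

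4. Image everything in ist2Δ cells beside full length, since endogenous Ist2 could hide defects by dimerizing. Peripheral patches overlapping Tcb3 are contacts. General ER should include a ring around the nucleus, confirmed with an ER marker. If several transformants show weak signal or stray dots, redesign. Don't rely on picking the dimmest.

5. Look at tagged Osh6 separately, because good localization doesn't guarantee recruitment. Some Osh6 is always cytosolic, so compare with a binding-site mutant.

6. Finally, read the phosphatidylserine sensor and spot the double mutant with and without ethanolamine.

Results from other groups are mixed, and the clumping hasn't been demonstrated biochemically. Your tag or conditions might be more forgiving, so check the deletion under the microscope before deciding what its growth means.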